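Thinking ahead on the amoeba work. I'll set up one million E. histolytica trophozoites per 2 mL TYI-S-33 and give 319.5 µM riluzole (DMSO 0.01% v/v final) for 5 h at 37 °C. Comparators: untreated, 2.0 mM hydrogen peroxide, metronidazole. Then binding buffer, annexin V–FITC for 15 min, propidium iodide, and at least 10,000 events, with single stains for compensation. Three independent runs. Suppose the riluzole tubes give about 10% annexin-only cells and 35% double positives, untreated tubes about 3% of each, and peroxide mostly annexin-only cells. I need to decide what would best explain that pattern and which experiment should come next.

I'll start with the solvent, since the untreated tubes lack it. DMSO can disturb membranes, but generally at percent levels, roughly a hundred times the stated 0.01%. It is not a credible cause of a rise from 6% to 45% stained cells. I would recheck the dilution, though, because 319.5 µM at 0.01% implies an implausible stock of about 3.2 M. Even if the true figure is 0.1–0.5%, the amoebae should tolerate it, and a matched vehicle tube would confirm that.

Then I think about handling. Detachment, spinning and calcium-containing buffer in air can all stress trophozoites. But the untreated cells go through the same steps and give only 3% double positives, while peroxide-treated cells mostly still exclude propidium iodide. Handling might finish off some drug-weakened cells, but it isn't making cells leaky in general.

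The label itself matters more for interpretation. Annexin V enters any cell with a broken membrane and binds lipids from inside, so double positives can be either necrotic or at a late stage of an apoptosis-like death. The peroxide result shows that the assay can detect an annexin-only population, but one five-hour sample cannot tell me whether the riluzole cells passed through that state.

My best reading is that riluzole really is killing the amoebae, with loss of membrane integrity predominating at five hours and a smaller population showing apoptosis-like staining. I would next run a time course at roughly 0.5, 1, 2, 3 and 5 hours, including a lower dose and matched vehicle, pooling floating and attached cells and recording total counts. An annexin-only wave preceding the double positives would support apoptosis-like death, especially with shrinkage and DNA fragmentation. Both stains appearing together from the outset, with swelling, would favour primary necrosis.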